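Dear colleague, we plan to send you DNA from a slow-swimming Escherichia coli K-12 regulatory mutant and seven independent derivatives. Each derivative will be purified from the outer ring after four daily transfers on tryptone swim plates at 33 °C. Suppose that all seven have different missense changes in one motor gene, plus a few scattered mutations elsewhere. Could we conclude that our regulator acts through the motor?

Not from that alone. Your procedure keeps taking the front-runners, which would put pressure on a perfectly normal population as well. Under that kind of pressure, seven independent hits are strong evidence of selection, but cannot separate compensation for a defect from improvement at the task.

The motor changes might help any strain through agar. Meanwhile the scattered mutations, which you would be tempted to discard, could be several ways of correcting one regulatory circuit. Your model would then place the regulator in the wrong pathway.

A gene altered in every suppressor strain may just be an adaptation to the assay. Wild-type Listeria, already motile, can gain flagellar switch mutations during a few days in soft agar, and I would check for something similar under your conditions. Please put three independent wild-type lines through the same four transfers, and send a purified ring isolate from each, plus their ancestor. If the motor gene changes there too, at any residue, it is probably a general adaptation, although it could still contribute to rescue. I will then search the changes unique to your mutant lines for a common operon or pathway.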